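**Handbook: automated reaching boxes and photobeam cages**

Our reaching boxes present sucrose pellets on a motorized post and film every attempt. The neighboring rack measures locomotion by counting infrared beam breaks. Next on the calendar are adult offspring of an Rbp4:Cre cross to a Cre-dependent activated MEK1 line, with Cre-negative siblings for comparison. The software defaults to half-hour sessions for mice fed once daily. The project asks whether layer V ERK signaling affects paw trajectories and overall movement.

Override the defaults for this cross. The driver is also active in liver, and the mutants develop liver enlargement. Once-daily feeding can make them ill or kill them, whichever apparatus records the reaches.

1. **Examine a few spare animals of testing age.** Divide liver weight by body weight for each genotype and assay the tissue for recombination. This shows the extent of the problem in our colony.
2. **Leave the hoppers full between tests.** A 90% weight floor is unreliable protection, and a heavy liver could conceal wasting.
3. **Build familiarity in advance.** Put sucrose pellets in the cages for a week or more, then give two days of box habituation and two of shaping. Mice accept a familiar treat with less hunger.
4. **Pull chow only 2-4 hours before each mouse's slot.** Stagger removal so that the last animal waits no longer than the first. Pilot two hours, extending only if healthy mice barely participate, and match the schedule across genotypes.
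5. **Set the timer to 5 minutes, once daily.** Mild hunger sustains only a short effort. Return food immediately afterward.
6. **Assess body condition by hand every day.** Suspend fasting and call the veterinarian at any sign of illness. Necropsy any animal that dies, because the cause and rate of deaths remain unknown. Pilot separately for females or training beyond five days.
7. **Analyze mice with at least 20 shaping reaches.** Calculate retrievals per attempt, compare attempts and dropouts by genotype, and check that controls learn. Archived half-hour runs are not comparable, since hunger and practice differ.
8. **Label fewer beam breaks as reduced spontaneous activity.** Name liver disease as a possible, unproven contributor that sibling controls cannot rule out. Rotarod and a second driver covering layer V provide context, but assigning the effect to that layer takes a brain-restricted manipulation.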